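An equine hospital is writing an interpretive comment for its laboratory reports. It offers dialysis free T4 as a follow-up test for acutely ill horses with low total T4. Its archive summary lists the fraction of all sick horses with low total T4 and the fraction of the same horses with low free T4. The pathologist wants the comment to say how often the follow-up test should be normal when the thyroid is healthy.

Quoting the overall normal rate would promise too many normal results, because it counts horses that would never need the follow-up test.

Take N sick euthyroid horses. Illness lowers total T4 in tN and free T4 in fN. Assume that low free T4 occurs only with low total T4 and that high values are rare. Then tN − fN of the tN eligible horses have normal results, giving

p = (tN − fN)/tN = 1 − f/t.

For illustration, t = 0.25 and f = 0.10 give 90% normal overall but only 60% in the subgroup.

Check both assumptions and, preferably, count directly from this laboratory's records of horses with low total T4 that later proved euthyroid. Use only the current kit and reference interval, since measurement conditions can move p substantially. In dogs, p may be anywhere from about 0.4 to nearly 1, on thin evidence whose disagreements remain unexplained. That range may not apply to horses.

The comment should add that low free T4 during illness does not demonstrate hypothyroidism and needs repeating after recovery. The canine interval, two to four weeks after discharge, needs verifying for horses.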